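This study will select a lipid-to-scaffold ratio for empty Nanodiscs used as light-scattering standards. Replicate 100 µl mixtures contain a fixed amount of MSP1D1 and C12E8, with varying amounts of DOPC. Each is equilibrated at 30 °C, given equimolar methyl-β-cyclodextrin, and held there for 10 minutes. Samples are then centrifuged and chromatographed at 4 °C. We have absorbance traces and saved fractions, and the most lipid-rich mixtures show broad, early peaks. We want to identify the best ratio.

Blaming the broad peaks on the cold column would hide the effect that this study is meant to measure. Low temperature does impair disc formation when cyclodextrin removes detergent from a cold mixture, even if the lipid is fluid. These mixtures, however, were at 30 °C before the addition and stayed there long enough for empty-disc yield to level off. They were chilled only after assembly. We will therefore interpret differences between traces as effects of lipid ratio in the ordinary way.

1. We will subtract a buffer baseline from each 280 nm trace and normalise to the amount of scaffold in the starting mixture, allowing for the fraction injected.
2. We will locate the void volume and the expected disc position from the column calibration, and use the same integration windows for every sample.
3. For each main peak, we will record elution volume, height, area and width at half height. Void material and late-eluting material will be integrated separately. Because large particles scatter light, void absorbance will not be treated as an accurate protein measurement.
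4. We will plot each measure against DOPC per MSP1D1, showing individual replicates and their mean. Early shoulders that grow with lipid content will be read as evidence of excess lipid. Late material at low ratios will suggest lipid-poor scaffold.
5. We will check the saved fractions by gel electrophoresis to confirm that the main peak contains intact scaffold.
6. We will choose the ratio that gives the tallest narrow, symmetrical peak with little void material. If neighbouring ratios differ by less than the replicate scatter, we will take the middle of that range.
7. We will prepare a fresh batch at the chosen ratio under the same conditions and confirm its uniformity by light scattering.

No temperature correction or additional temperature series is needed.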